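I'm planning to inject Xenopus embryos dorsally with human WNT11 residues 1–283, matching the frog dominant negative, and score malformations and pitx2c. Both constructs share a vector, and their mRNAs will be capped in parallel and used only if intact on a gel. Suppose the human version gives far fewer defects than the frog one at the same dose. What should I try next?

Most people would blame degraded RNA, but your gel check excludes a bad preparation.

I'd look at how the end of the protein was chosen, which was by correspondence with a homolog. Two chains can line up well and still tolerate shortening differently, probably because one resulting fragment is less stable. Your 283-residue fragment does accumulate poorly in frog embryos. A mild phenotype would therefore understate what truncated human WNT11 can do, and dropping the project would cost you a usable reagent.

Move the stop codon next. The best position isn't necessarily shared by orthologs, even when you preserve the conserved cysteine and add no foreign residues. Human WNT11 gains potency when cut 12 residues earlier, whereas frog Wnt11b loses it.

Make 1–271 and a neighbour or two, all without tails. Inject these, 1–283, full-length WNT11 and the frog inhibitor into siblings at one dose. Blot the human forms for an epitope they all retain, dividing by the loading control. Pick a version near full-length abundance that makes pitx2c disappear. Count bilateral embryos separately, since they suggest excess activity.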